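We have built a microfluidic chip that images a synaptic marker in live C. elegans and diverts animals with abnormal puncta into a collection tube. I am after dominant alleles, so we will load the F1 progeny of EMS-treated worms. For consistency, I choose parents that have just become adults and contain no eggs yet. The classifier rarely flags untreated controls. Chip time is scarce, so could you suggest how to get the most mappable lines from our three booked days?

What stands out is that you treat adults and then choose their immediate offspring by phenotype. Even in eggless adults, the exposed germ cells have few replications left before fertilization. EMS lesions can take several rounds to become mutations, so your chip may correctly flag an animal whose neurons are mutant and whose germline is normal.

Move the exposure to L2. Hatch bleached eggs without food overnight, feed for 16–24 hours at 20°C, and treat when the larvae are about a third of adult length. Being one stage early or late is acceptable. Large families of identical mutants should be uncommon, because fixation is delayed.

Keep many separate parental plates, and sample their broods across all three days, collecting each plate's hits separately. Single several per plate in case of sterility, but credit each plate with only one line.

Before mapping, image each candidate's progeny and divide the number of transmitting candidates by the number that were fertile. The best larval stage is not firmly established, so go earlier if that fraction is poor.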